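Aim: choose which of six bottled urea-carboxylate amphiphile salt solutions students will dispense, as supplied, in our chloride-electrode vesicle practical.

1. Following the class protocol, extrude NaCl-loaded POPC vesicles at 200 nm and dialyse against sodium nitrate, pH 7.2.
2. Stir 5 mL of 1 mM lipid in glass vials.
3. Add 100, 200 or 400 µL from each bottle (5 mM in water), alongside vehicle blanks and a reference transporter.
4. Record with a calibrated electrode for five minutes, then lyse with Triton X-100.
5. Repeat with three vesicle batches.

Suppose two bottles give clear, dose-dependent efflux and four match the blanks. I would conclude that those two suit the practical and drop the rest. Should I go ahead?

Let's work out what the electrode sits in. The additions give roughly 0.1 to 0.4 mM amphiphile, or 10 to 40 molecules per hundred lipids. Assuming the usual loading of about half-molar NaCl, complete release would give roughly 1 to 2 mM chloride, and the starting external level would be much lower. The amphiphile is therefore comparable in concentration to the ion we are measuring.

Dilution reaches about 7%, with a small osmotic shift, but matching vehicle blanks share both. These loadings could also make membranes leaky instead of carrying chloride across them. That would matter for a claim about mechanism, but it is still real efflux, and we are only choosing bottles for a practical. Likewise, the four inactive solutions might work if delivered differently (labs report mixed results on this), but students will use them as supplied.

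What the blanks lack is the amphiphile salt itself. A polymer-membrane chloride electrode can respond much more strongly to a lipophilic anion than to chloride, and a solid-state silver chloride surface can be disturbed by adsorbed surfactant or halide impurities. Either could give a signal that grows with dose, and slow equilibration could make it resemble an efflux curve. Calibration in chloride standards would not reveal this, nor would a chemically different reference transporter. Triton normalization would not remove it, and all three vesicle batches would reproduce it. Our two winners could simply be the salts that most affect the electrode.

I would add one check before choosing. Put the same doses of those two solutions into vesicle-free nitrate buffer containing chloride at the usual starting level, record for five minutes, and finish with a known chloride spike. If the trace stays near the blank and the spike reads correctly, adopt them and drop the rest. If a bottle reproduces much of its apparent efflux without vesicles, reject it. I cannot say that interference is occurring, but I am fairly sure the present controls would miss it.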